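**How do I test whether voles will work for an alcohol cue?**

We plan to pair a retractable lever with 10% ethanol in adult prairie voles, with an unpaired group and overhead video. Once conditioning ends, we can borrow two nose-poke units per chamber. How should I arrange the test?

**Best answer**

Your animals must learn a new action on strange hardware before they can show you what they want. A measurement taken too soon can then miss a real preference. Voles sampling both borrowed units equally could make a reinforcing cue look ineffective.

In rats, an ethanol cue can fail the first test and work only on certain later days, sometimes only in sign-trackers, the individuals that engage the lever. Exploration is one unproven explanation, and brief habituation is no assurance of early success. This is one laboratory's pattern, and food cues elsewhere commonly work in one session, so check whether voles show it.

Identify sign-trackers from the training video, and borrow the units for about four daily tests without ethanol. Run 30 minutes from the first active poke. Present the lever for 2.5 seconds after each of the first three active pokes, then after every second one on average. Inactive pokes do nothing. Compare preference between groups across days, and between sign-trackers and other paired voles, using planned, corrected comparisons.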